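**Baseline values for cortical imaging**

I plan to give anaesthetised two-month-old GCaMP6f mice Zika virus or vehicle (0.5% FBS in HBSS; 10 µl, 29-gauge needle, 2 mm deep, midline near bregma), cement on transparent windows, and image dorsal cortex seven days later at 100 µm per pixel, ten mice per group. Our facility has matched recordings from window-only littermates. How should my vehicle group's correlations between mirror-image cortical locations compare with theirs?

The obvious expectation is that vehicle mice will resemble their window-only littermates, with strong correlations between mirror-image locations, since buffer with a trace of serum should do little a week later.

What could undo this is the needle's path. A midline injection 2 mm deep near bregma is likely to pierce the corpus callosum, which supports much of that left-right synchrony. However, a 29-gauge needle is about 0.34 mm wide, while the callosum runs roughly 4 mm from front to back, so most crossing fibres are spared. Ten microlitres is a large volume for a mouse brain, but the fluid should clear well before day seven. A cortex-wide fall would need a much longer tear or a substantial bleed, which might affect an occasional animal. Your Zika group receives the same puncture, so vehicle remains the right control for it.

I would therefore expect the first reading to hold. Correlations should be close to the window-only values across most of dorsal cortex, perhaps with a modest dip in medial and motor areas near the track.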